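When does a promising sign justify carrying on? Fly larvae with weakened hormone synthesis may moult once on extra cholesterol, probably through leftover enzyme activity, and then stall. Scoring that moult as rescue wrongly blames their cholesterol supply, whereas scoring a later stage exposes the shortfall.

Likewise, a designed protein can withstand heating yet bind poorly, possibly because its folded helices are misaligned. Choosing variants by melting temperature can therefore discard the best binder. Both signs demand less than success does.

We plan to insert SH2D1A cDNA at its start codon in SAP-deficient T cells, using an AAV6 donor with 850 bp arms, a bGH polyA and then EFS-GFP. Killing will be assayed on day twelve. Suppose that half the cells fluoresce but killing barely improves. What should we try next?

Here too, an easy achievement represents a harder one, so success will be overcounted. Like the moult or the fold, fluorescence can appear without the desired result: GFP has its own promoter, while SAP needs the native one. Sorting could merely concentrate uncorrected cells.

At this locus, such donors can yield essentially no SAP despite the polyA, possibly through promoter interference. Stain for SAP first. If it is missing and junction PCR confirms frequent integration, rebuild as cDNA without its stop codon, P2A, GFP, WPRE and polyA, with no internal promoter. This layout restores normal expression. Check that SAP-positive and GFP-positive fractions agree, then repeat the killing assay.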